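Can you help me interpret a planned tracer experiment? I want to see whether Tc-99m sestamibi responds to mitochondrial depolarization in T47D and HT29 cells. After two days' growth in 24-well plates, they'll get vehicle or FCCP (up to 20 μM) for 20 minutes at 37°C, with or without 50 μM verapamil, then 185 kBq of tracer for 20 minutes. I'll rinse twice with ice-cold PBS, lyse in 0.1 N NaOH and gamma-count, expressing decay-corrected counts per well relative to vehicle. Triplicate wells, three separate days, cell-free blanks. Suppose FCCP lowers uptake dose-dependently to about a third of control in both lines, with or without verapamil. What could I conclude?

Because your readout is counts per well, the first alternative to consider is that FCCP leaves fewer cells behind. To explain the result that way, about two thirds of the cells would have to detach or become leaky within 40 minutes, in both lines. T47D and HT29 are firmly adherent after two days, and although uncoupling collapses the mitochondrial potential within minutes, death generally takes hours, particularly with glucose available. Verapamil is also unlikely to strip the monolayer in that time. Some loss during rinsing is possible, but even 10% would only move uptake per cell from 33% to about 37% of control. A look at the rinsed wells or a protein assay on the lysate would confirm this easily.

A second consideration is that sestamibi also responds to the plasma membrane potential, which high FCCP concentrations can disturb. That could contribute at the top of your range, so I would not translate the fall into millivolts. However, mitochondria provide much the larger voltage for concentrating the cation, and they are more sensitive to FCCP. A decline that begins at low micromolar doses or below is best explained by mitochondrial depolarization.

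Altered efflux is a weaker explanation. FCCP would tend to lower ATP and slow P-glycoprotein, which would raise retention, and the fall persists when you block the pump with verapamil.

You could therefore conclude that sestamibi uptake falls with mitochondrial depolarization in both lines, and that this response does not depend on verapamil-sensitive efflux. About two thirds of the 20-minute uptake is FCCP-sensitive under your conditions. The remaining third probably includes uptake driven by the plasma membrane potential and nonspecific binding, so it does not mean that a third of the mitochondrial potential survives.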